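Anyone crossing yeast strains would expect a mutant to act the same with or without a detection tag. Apparently it needn't: one cell-cycle mutant eases mitotic defects untagged, but reportedly aggravates them tagged, for reasons unknown. What I take from this is that a molecule plus its label is a new molecule.

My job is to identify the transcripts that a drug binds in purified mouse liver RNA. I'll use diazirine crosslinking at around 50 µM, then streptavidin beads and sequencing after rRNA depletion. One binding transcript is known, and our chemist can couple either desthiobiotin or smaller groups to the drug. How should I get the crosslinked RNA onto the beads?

Drug plus desthiobiotin would be my tagged mutant. With bacterial RNA, such probes can bring down enough irrelevant transcripts to hide the target while still passing competition, probably because the tag or linker sticks. I suspect that liver targets could vanish likewise.

Unlike the geneticist, I need the tag eventually. I'll order an alkyne probe, crosslink, and then click on desthiobiotin azide, tolerating a loss of about half. A matched drug-free alkyne will be my sequencing reference. Before making libraries, I'll titrate over 10–100 µM by RT-qPCR, looking for the known transcript to exceed two unrelated ones and for the drug-free probe to recover almost nothing.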